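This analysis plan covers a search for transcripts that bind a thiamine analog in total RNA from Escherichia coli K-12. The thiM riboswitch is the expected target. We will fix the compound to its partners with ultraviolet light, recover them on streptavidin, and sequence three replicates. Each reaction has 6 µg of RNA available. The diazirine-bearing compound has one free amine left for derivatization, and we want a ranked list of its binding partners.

The natural first choice is to put desthiobiotin on that amine and confirm competition. However, a tag present during irradiation can capture enough unrelated RNA to bury thiM, even when competition succeeds. We will therefore acylate the amine with 4-pentynoic acid NHS ester, crosslink, and precipitate. Tagging follows, using 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for one hour at 37 °C. We accept roughly halving our material. Transcripts will be ranked against an identically treated diazirine-alkyne control without the thiamine analog.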